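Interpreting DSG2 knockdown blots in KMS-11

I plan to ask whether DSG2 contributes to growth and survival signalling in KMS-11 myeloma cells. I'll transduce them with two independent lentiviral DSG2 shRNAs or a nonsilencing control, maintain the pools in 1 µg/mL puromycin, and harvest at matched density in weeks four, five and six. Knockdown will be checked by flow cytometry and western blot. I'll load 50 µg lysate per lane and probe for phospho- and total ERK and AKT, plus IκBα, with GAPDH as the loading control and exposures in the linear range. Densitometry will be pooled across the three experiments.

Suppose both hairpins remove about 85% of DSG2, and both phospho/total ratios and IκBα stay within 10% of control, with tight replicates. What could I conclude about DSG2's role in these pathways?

I'll start with the timescales. Phosphorylation adjusts in minutes, feedback through gene expression takes hours to days, and knockdown develops over several days. At a rough doubling time of one and a half to two days, your harvests come after some 15 to 30 doublings. Could the cells have compensated? There is time, and a brief early dip would be missed. But to hide a substantial lasting requirement, compensation would have to restore three readouts to within 10% with both hairpins and hold them there for three harvests. Selection of cells that escaped knockdown would show up as returning DSG2. Little dependence is the simpler explanation, especially as KMS-11 has activated FGFR3 to drive signalling.

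Next I ask whether anything saturates. Fifty micrograms is a generous load, and GAPDH can plateau on the membrane even when the exposure is linear. However, the phospho/total ratios do not depend on GAPDH, and with equal protein loading, a hidden error would have to be both large and opposite to a real change. The biology could saturate too, with the remaining 15% of DSG2 being sufficient. Still, a roughly sevenfold reduction should reveal any reasonably proportional contribution. Even if DSG2 supplied only a quarter of the signal, I'd expect a fall of about 20%.

IκBα needs a narrower reading. It can turn over in tens of minutes, and NF-κB drives its resynthesis, so degradation and replacement can change together with little change in abundance. Stable levels therefore give only modest evidence about NF-κB activity.

I would conclude that sustained depletion of about 85% of DSG2 has no appreciable effect on basal ERK or AKT phosphorylation or IκBα abundance in KMS-11 under these conditions. That is a sound negative result, suggesting that normal DSG2 levels are unnecessary for maintaining these signals. It does not extend to acute loss, complete knockout or stimulated responses.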